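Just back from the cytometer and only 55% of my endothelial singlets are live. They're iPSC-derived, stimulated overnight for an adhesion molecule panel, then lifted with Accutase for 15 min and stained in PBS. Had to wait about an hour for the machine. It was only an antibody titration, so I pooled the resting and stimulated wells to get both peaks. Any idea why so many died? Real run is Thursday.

My best bet is the harvest followed by an hour in plain PBS, but pooling hides whether the stimulation killed them. Equal numbers of resting cells at 90% viability and stimulated cells at 20% would also give 55%.

1. Protein-free PBS is hard on freshly lifted cells. Stain and hold them on ice in PBS with 1% BSA and 2 mM EDTA, and time the harvest to your slot.
2. Fifteen minutes of Accutase may be too long, especially with forceful pipetting. Check from 3 to 5 minutes, dilute as soon as they release with a tap, and spin at 300 g for 5 minutes.
3. The stimulus may be toxic, particularly if it combines TNF-α and IFN-γ. Look for floaters and gaps before lifting, and try a tenfold lower dose if you see many. If yours are brain-like cells given both plus IL-1β without serum, even 50 pg/ml each may be too much, so titrate up from about 1 pg/ml instead.

You can check today's files now by plotting ICAM-1, if included, against the viability dye. Plenty of live cells in both peaks points to handling, whereas few live bright cells implicates stimulation.

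Before Thursday, harvest one resting and one stimulated well separately with the gentler protocol, and count with trypan blue immediately and an hour later, aiming for over 85% live. If another wait is likely, use a fixable viability dye, stain, then fix in 2% paraformaldehyde for 15 minutes. Your titration is probably usable if both peaks remain clear after gating on live cells.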